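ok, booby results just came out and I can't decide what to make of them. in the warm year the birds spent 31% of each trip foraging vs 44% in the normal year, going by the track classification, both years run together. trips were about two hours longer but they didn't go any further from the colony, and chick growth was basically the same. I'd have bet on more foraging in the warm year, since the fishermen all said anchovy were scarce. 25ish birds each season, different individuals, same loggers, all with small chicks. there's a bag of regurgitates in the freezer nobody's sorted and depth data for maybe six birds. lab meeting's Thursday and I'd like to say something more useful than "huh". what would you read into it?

My best bet is that they searched longer between scarcer patches, within their usual range, and compensated well enough to maintain chick growth. Straight or loosely winding search can get classified as travel, so 31% needn't mean less effort.

Before Thursday, I'd try these in order:

- Convert to hours per state, per bird. If normal trips last about 4.8 hours, foraging time is identical between years. Extra flight would support searching, while extra sitting suggests resting or waiting.

- Map the "travel". If it includes slower, winding stretches, refit both years together with separate tight and broad search states, and see whether total search still differs.

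- Sort the regurgitates, if labelled by year. Less anchovy would suggest that prey switching helped.

- Overlay dives on the six tracks. Many dives during "travel" would mean the classification misses feeding.

With only one season each, you can't pin it on warming, but you can say, "Trips were longer, yet chick growth held up."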